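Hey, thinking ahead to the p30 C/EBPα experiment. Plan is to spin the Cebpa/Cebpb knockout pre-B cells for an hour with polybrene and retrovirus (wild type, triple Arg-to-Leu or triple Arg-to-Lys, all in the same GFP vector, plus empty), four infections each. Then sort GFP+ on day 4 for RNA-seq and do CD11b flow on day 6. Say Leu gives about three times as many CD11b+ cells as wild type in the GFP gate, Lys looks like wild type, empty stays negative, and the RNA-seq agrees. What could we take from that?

I'd start with timing. Integration and expression take roughly a day or two, leaving two or three days of C/EBPα activity before RNA-seq and four or five before flow, enough for myeloid genes and surface CD11b to appear. A threefold gain puts wild type at no more than about a third positive, so the readout has headroom, and Lys matching it isn't a ceiling effect.

Next I wonder about dose. At, say, 20–30% infection, roughly 85–90% of GFP+ cells carry one provirus, so modest titre differences mostly change how many cells enter the gate. Leu could alter protein stability, but I'd guess it would need around twice as much p30 to explain this. Nothing here suggests that, and a blot of sorted cells would check it.

I also weigh growth against conversion. A threefold enrichment needs at least 1.6 doublings of relative advantage, which is possible over four days. But converting cells tend to slow down, so a more active variant is, if anything, likely to be undercounted. Agreement on day 4, with less time for selection, helps, and absolute counts would show any large imbalance.

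So I'd take it that the Leu substitutions make p30 better at driving myeloid conversion, without needing endogenous C/EBPα or C/EBPβ. Since Lys behaves like wild type, arginine itself isn't required at these positions for that baseline activity, and losing positive charge or gaining hydrophobicity is the likely cause. That fits regulation by arginine methylation, though the substitutions alone don't demonstrate it.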